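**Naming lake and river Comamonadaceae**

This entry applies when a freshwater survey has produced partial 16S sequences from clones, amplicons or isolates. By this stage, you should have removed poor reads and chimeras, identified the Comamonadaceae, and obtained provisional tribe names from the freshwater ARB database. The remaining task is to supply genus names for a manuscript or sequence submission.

1. **Assemble a complete reference set.** Sample the breadth of each candidate tribe and add nearly complete genes from cultures of every adjacent genus, including *Curvibacter*, *Rhodoferax*, *Polaromonas* and *Limnohabitans*. Wrongly labelled references stay hidden when their true genus is absent.

2. **Realign everything, including the references.** Degap all sequences and run MAFFT on them together, or correct the whole alignment using predicted helices. This matters most because only a handful of bases distinguish these genera. Keeping the curated alignment fixed preserves any errors in it.

3. **Compute maximum likelihood and Bayesian trees.** Choose the model from the data, for example GTR+Γ+I. Agreement is useful, but neither agreement nor bootstrapping can detect faults in a shared alignment.

4. **Rerun with the original alignment and with all sequences trimmed to your region.** The first shows what realignment changed, and the second exposes dependence on length. Accept realigned groups supported across lengths.

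5. **Confirm that each tribe is one clade.** If it divides, locate your sequences among the parts. Lhab-A2 apparently holds both *Limnohabitans* (LimD) and *Polaromonas* relatives, so its name does not establish a genus.

6. **Examine any probe sites covered.** The R-BT065 and Rho-BAL47 targets are both present in LimD and both absent from the *Polaromonas* relatives. Never reject *Limnohabitans* on R-BT065 alone, because LimA also lacks it.

7. **Assign a genus only if placement is stable and available signatures match.** Otherwise, give the family and database label. Leave Lhab-A4's genus open, because its membership in *Limnohabitans* is unsettled.

8. **For isolates, compare the tree with the 16S–23S spacer.** The spacer varies much more than 16S, although operon copies can differ.

These precautions rest on evidence from one bacterial group and do not imply that automatic alignments are generally better. Family assignments seldom require them.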